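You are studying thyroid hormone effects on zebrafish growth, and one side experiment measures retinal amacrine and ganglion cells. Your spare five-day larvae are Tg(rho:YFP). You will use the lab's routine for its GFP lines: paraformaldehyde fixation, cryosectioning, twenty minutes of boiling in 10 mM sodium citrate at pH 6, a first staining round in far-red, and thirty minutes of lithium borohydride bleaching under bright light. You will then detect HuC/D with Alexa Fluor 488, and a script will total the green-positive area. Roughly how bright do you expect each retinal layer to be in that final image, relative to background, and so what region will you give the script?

Your spare larvae bring a label of their own. The rho promoter loads rods with YFP, whose emission overlaps that of Alexa Fluor 488 enough that an ordinary green channel will collect both. Rods are already present at five days, especially ventrally, so what matters is whether processing really extinguishes them.

Paraformaldehyde generally leaves considerable fluorescence. Boiling citrate is much harsher and may well silence your GFP lines, but that does not establish the same for a different protein, fixed in place at very high concentration. Even a small surviving fraction could rival an antibody signal. The mildly acidic pH also dims YFP, but that part reverses in neutral buffer. Borohydride offers little further assurance, because it inactivates many organic dyes much more readily than chromophores sheltered inside proteins, and bright light need not finish the job.

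The other steps are less troubling. Leftover far-red dye will not contribute appreciably to green. The new secondary could recognise a first-round primary of the same species, but that is ordinary panel design and is unchanged by using these larvae. Citrate retrieval generally helps HuC/D staining, while borohydride reduces aldehyde background, although photoreceptor outer segments may keep some autofluorescence.

A script totalling green area would count any glowing rods as your neurons. Because thyroid hormone influences photoreceptor development, that error could also differ between treatments. Fortunately, the outer plexiform layer separates the rods from every cell you want, so excluding them costs nothing.

Expect bright ganglion cell and inner amacrine bands, several times background, with a faint inner plexiform layer and near-background outer inner nuclear and outer plexiform layers. The photoreceptor layer risks being comparably bright from surviving YFP, especially ventrally; I think residual signal more likely than not, though its strength is uncertain and labs report mixed results on whether YFP survives such processing. Give the script only the inner retina, from the ganglion cell layer through the inner nuclear layer.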